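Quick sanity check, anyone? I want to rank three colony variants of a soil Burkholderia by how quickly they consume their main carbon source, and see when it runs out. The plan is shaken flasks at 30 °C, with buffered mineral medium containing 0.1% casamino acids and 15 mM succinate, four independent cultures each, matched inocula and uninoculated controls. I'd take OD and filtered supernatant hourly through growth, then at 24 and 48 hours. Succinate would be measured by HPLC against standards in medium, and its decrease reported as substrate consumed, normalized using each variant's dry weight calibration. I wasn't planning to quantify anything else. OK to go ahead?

Casamino acids supply carbon as well as growth factors, and at 1 g/L the amount is appreciable, roughly 30 to 40 mM carbon against 60 mM from succinate. That would undermine an attempt to infer succinate use from growth, or to calculate a yield on succinate alone. You are measuring its disappearance directly, however, and it remains the largest carbon source. If one variant uses amino acids first and takes up succinate later, that is a real difference in this medium, and hourly sampling should show it.

Consuming a succinate salt raises the pH, but the medium is buffered and every variant starts with the same capacity. Shaking causes some evaporation, which the uninoculated flasks will reveal along with any abiotic loss. Filtration stops uptake by removing the cells, and a small, soluble anion at millimolar concentration is unlikely to be lost appreciably on the membrane. Medium components can add HPLC background, which your standards in medium account for. A secreted product would have to both coelute and accumulate substantially to distort a decline from 15 mM, and nothing here points to that.

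Colony variants can differ in polysaccharide production, storage granules and cell shape, all of which change how OD relates to mass. A shared conversion could therefore skew the ranking, but you have a dry weight calibration for each. Matched inocula make depletion times comparable, and four independent cultures will show whether the differences exceed ordinary variation. Succinate will most likely run out during growth or as it ends, within your hourly sampling, while the late samples will reveal any slow remainder.

Measuring amino acids, carbon dioxide or excreted products would tell you more about where the carbon comes from and goes, but neither the ranking nor the depletion time depends on that. Go ahead as planned.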